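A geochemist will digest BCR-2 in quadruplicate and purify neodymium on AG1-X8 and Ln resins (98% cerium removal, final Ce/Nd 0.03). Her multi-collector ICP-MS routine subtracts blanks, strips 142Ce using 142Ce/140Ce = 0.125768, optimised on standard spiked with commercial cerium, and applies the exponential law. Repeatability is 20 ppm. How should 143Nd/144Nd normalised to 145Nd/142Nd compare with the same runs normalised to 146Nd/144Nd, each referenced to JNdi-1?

Let's start with how much cerium sits under mass 142. With Ce/Nd at 0.03, and abundances of 11% for 142Ce and 27% for 142Nd, we subtract roughly 1.2% of the signal. Normalising to 145Nd/142Nd passes a third of any error into 143Nd/144Nd. A 20 ppm shift therefore needs 60 ppm on 142Nd, or a cerium ratio wrong by about 5 per mil.

Could the surviving 2% of cerium differ that much from the commercial spike? If we allow a rough separation factor of 0.1 to 0.3 per mil, Rayleigh removal multiplies it by ln(50), about four. We get 0.4 to 1.2 per mil, or only 2 to 5 ppm in the answer. Instrumental bias on cerium is much larger, but the mass bias treatment and spiked-standard optimisation account for it.

We might also see departures from the exponential law, which affect 146Nd/144Nd normalisation more and can reach tens of ppm. However, purified samples and JNdi-1 share nearly the same departure, so referencing each scheme separately removes most of it.

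We should expect the two results to agree within the 20 ppm repeatability, both near 0.51263 to 0.51264, with any cerium-related offset amounting to a few ppm.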